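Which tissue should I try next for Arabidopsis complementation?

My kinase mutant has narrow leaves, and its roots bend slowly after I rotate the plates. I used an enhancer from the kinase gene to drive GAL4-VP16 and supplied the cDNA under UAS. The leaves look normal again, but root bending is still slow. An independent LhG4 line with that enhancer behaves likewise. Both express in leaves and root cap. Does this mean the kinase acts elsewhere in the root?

You can't tell yet. A gene's own enhancer fragment can cause one defect by itself, hiding that rescue while another trait recovers completely. Your second line changed the activator and insertion site but kept the fragment.

Cross each driver into plants with a working kinase gene and no effector. Match the rescue copy number and measure bending against driver-free siblings. Healthy leaves are no substitute for that assay.

If both drivers slow bending, suspect the fragment, and check the vector using another enhancer, ideally at the same site. Compare your complemented mutants with these driver-only plants too.

Then repeat complementation using a root cap driver from an unrelated gene, with the original construct absent. Verify its overlap and that it is harmless alone. Full rescue, together with knockdown that slows bending, supports action in that driver's cells. Confirm which of them normally express the kinase.

If your original drivers are harmless, consider other tissues, timing, dose, isoform, and background. This warning rests on one Drosophila enhancer, and I don't know how often it applies to plants.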